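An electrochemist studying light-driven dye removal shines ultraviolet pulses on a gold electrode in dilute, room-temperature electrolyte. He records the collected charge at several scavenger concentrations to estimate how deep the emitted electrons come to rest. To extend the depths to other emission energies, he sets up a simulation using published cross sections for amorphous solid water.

These signals arise because electrons stopping near the electrode tend to return, while distant ones get scavenged.

**Why will his simulated depths run long?**

Solid-water elastic values randomize direction too slowly for the liquid, especially below 20 eV.

**Would multiplying them help?**

It cannot fix all energies. He should draw elastic flights as −λ ln u, with liquid-derived mean free paths λ and uniform random u, and take deflections from the accompanying angular distributions.

**Is success guaranteed?**

No, reports are mixed. He should test against independent photoinjection depths below 2.5 eV and radiolysis separations at 8–14 eV.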